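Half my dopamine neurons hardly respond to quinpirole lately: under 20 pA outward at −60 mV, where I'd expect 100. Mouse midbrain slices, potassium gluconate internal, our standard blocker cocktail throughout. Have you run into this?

My first suspect is cell selection, since half still respond.

1. Medial VTA dopamine neurons often have little D2/GIRK current. Map your failures, confirm TH, and compare with nigral cells.
2. GIRK signaling may be running down. Use fresh internal with 0.3 to 0.5 mM GTP and 2 to 4 mM MgATP, kept on ice, and apply quinpirole within 10 minutes.
3. Quinpirole washes out poorly and desensitizes receptors, so use one cell per slice.
4. A solution may have changed. Remake the quinpirole and check the cocktail for sulpiride, barium or cesium.

To separate these, apply 30 µM baclofen to a poor responder, omitting any GABA-B antagonist. A large current points to D2 receptors or the quinpirole, while a small one suggests rundown, channel block or low GIRK expression.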